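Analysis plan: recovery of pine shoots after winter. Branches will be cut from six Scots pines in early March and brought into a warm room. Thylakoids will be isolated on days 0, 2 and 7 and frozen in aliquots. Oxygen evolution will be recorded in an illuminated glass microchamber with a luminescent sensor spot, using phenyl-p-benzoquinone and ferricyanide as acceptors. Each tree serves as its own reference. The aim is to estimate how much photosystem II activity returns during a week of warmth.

The day 0 material is cold-acclimated pine, whose thylakoids consume oxygen strongly in the light even with these acceptors present. In air-saturated buffer its traces could run downward, and any fading of uptake with warming would be counted as photosystem II recovery. Neither optical detection, pairing by tree nor dark subtraction removes this bias. All primary measurements will therefore begin at zero oxygen.

1. We will calibrate the sensor at 10 °C and confirm with buffer and acceptors alone that the lamp does not disturb it.
2. The chamber will receive 0.5 mL of 50 mM HEPES-KOH (pH 7.5), 5 mM MgCl₂ and 100 mM sorbitol, with 250 µM phenyl-p-benzoquinone and 500 µM ferricyanide. Freeze-thawed thylakoids need no uncoupler.
3. Nitrogen will be bubbled through a needle into the closed chamber until the signal reaches zero.
4. Thylakoids containing 50 µg of chlorophyll will be added in darkness. Because this reintroduces oxygen, bubbling will continue until zero is regained. No run will proceed without both purges.
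5. We will stop the gas, seal without bubbles and promptly illuminate for 60 seconds, handling all samples identically.
6. An early linear window will be fitted, since evolved oxygen can feed uptake again. The rate in µmol O₂ per mg chlorophyll per hour equals the drift-corrected slope (nmol/mL/min) × volume (mL) × 60 ÷ chlorophyll (µg).
7. Rates and 60-second yields will be reported as net values. Recovery will be the change from day 0 within each tree, averaged across trees with a confidence interval.
8. Because support for purging is limited to a few Scots pine replicates, matched aliquots from every day will also be run in air. Lower or reversed traces will indicate oxygen-dependent interference, and these runs will not enter the recovery estimate.

Flavodiiron proteins are the likely cause of the uptake, but this is unproven and the analysis does not depend on it.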